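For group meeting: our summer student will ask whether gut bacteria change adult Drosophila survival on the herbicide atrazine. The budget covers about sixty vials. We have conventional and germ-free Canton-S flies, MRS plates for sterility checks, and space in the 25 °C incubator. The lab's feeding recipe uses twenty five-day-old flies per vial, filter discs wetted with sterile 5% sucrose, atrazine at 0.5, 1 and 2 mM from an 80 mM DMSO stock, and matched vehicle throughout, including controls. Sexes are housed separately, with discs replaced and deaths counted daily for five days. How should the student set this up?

We have two microbial states, two sexes and four doses counting zero, so three vials per combination uses 48. That is thin but workable if we treat the vial as the replicate. Daily disc changes should limit drying, the MRS plates should catch the usual contaminants, and healthy adults ought to manage five days on sucrose.

The dilution is more troubling. Reaching 2 mM from an 80 mM stock means 2.5% DMSO, and matching the vehicle puts that in every fly's only food for five days. That could well kill flies or suppress feeding, though we can't be sure how much in our stock. Matching makes the comparison fair without making it readable: if controls are dying, we have little room to see atrazine act, and if germ-free flies tolerate the solvent differently, we could mistake a difference in combined stress for bacterial protection against the herbicide. With no sucrose-only vials, we couldn't identify the cause.

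Could we just use a stronger stock? Atrazine dissolves in water to only about 0.15 mM, so these doses may already be partly suspensions, and cutting the solvent risks making delivery less even. We should regard the doses as nominal either way, and we would rather not alter the recipe unless it is actually harming the flies. Our twelve spare vials can reveal a gross problem within a week.

So the student should first run sucrose alone against 2.5% DMSO for five days in conventional and germ-free flies of each sex, with one sucrose vial and two DMSO vials per group. If vehicle survival stays around 90% or better throughout, the 48-vial experiment goes ahead as written. If DMSO causes excess deaths, we remake the stock at 400 mM, provided it dissolves fully, and run the same layout with 0.5% DMSO everywhere.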